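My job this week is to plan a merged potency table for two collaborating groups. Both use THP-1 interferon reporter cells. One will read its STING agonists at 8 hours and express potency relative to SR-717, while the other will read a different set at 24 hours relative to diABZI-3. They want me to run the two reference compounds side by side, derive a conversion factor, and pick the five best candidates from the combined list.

Each luminescence value comes from reporter that has piled up since dosing, so each EC50 summarizes a particular stretch of time. My two references respond very differently to a longer stretch. Going from 8 to 24 hours lowers diABZI-3's EC50 about a hundredfold and roughly halves SR-717's. My conversion factor would differ by well over an order of magnitude depending on the hour I chose, pushing one group's whole list up or down against the other's.

I need to measure that first. I'll titrate both references for 8-hour and 24-hour readings in three independent experiments, with enough extra dilutions to accommodate a hundredfold slide. Every curve must show its bottom and top. At each time I'll take R = EC50(SR-717) / EC50(diABZI-3). Then I'll calculate log R at 24 hours minus log R at 8 hours for each experiment and test those differences against zero.

That gives me two conversions, each valid at its own hour. Neither turns a candidate's early potency into its late potency, and the candidates may drift by their own amounts. I'll therefore ask both groups for full curves at both times, with a shared reference on the plates.

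Wherever a ratio moves, I'll enter both values with their hours and request a later reading to see whether it steadies. Onset comes after that. At equally effective doses, diABZI-3 brings STING phosphorylation to its peak about an hour behind SR-717, and this slower start probably contributes to its growing lead. For drifting candidates, blots spanning 0.5–6 hours at EC80 might expose a similar delay. I'll note which endpoint set each dose, and I won't infer binding mode from a delay between compounds used at very different concentrations.

The table will have separate 8-hour and 24-hour columns, and I'll choose the five only from comparisons made at the same hour.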